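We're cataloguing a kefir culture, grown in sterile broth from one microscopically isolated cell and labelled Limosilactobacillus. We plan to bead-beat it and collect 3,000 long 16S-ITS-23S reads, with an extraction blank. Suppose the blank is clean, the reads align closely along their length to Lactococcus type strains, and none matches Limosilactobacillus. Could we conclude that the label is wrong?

You are reading something into a zero, which can be risky when varied sequences are processed together. Poorly recovered members vanish while the others fill the output. In community samples, 16S-ITS-23S profiling can miss a genus at 10% or more despite finding it elsewhere, so depth gives no ceiling. The cause is unknown and labs' results are mixed, so anyone profiling a community should check their recovery.

That requires at least two organisms, one to be lost and one to supply the reads. Your culture descends from a single cell. The reads identify its only member, and direct alignment to type strains shows what that member is.

So yes, the label would be wrong. Run the sequencing as planned, record the culture as Lactococcus, and file the sequences with the corrected catalogue entry.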